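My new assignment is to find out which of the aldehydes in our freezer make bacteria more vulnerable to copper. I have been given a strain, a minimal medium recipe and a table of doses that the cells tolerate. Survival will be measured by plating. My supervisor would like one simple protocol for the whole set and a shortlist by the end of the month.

My first instinct was to pretreat with everything so that damage could build up. But that would mislead me about methylglyoxal in *Mycobacterium tuberculosis*, where early exposure protects and addition with copper sensitizes. Could I just add everything together? Then I would miss para-hydroxybenzaldehyde, which sensitizes given a day's lead and looks protective without one. Either shortcut could cost me a real hit.

So my one protocol needs two arms per compound, with aldehyde at −24 hours or at time zero. Each arm gets untreated and single-agent wells of matching age. I'll include a copper series every time, since a partly lethal dose won't stay put, and plate from neat to roughly 10⁻⁶ in case survival rises.

I'll score each arm and dose as log10(combination / aldehyde only) − log10(copper only / untreated). To make the shortlist, a compound must score negative in independent runs while leaving counts unchanged alone, and I'll write its timing beside its name.

The precedent covers only two aldehydes in one strain background, with the protection unquantified, so my own plates must settle the directions.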